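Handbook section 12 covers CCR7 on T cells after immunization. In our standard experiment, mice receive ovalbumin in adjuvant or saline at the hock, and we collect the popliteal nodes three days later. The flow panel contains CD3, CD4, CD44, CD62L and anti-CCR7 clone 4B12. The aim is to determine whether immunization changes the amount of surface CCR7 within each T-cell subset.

Stain acid-washed and mock-washed aliquots from every mouse before comparing groups. Immunization can change chemokine levels, and bound CCL19 can hide CCR7 from 4B12, mimicking receptor loss.

1. Check that CCL19 loading on ice dims control cells, because findings vary among laboratories.
2. Pilot acid exposures of about 15–60 seconds. To limit damage, choose the shortest that restores staining while sparing viability, lineage markers and unloaded cells' CCR7.
3. Keep suspensions cold to limit ligand release and receptor recycling.
4. Strip one aliquot in ice-cold 0.2 M acetic acid with 0.5 M NaCl, and mock-wash its partner for comparison.
5. Neutralize immediately with excess cold buffered medium and wash twice to remove acid and freed ligand.
6. Stain identically, preferably cold, with viability dye and fluorescence-minus-one controls, so that signals are comparable.
7. Report both background-subtracted medians, S, per subset. The index 1 − S(mock)/S(acid) approximates masking.
8. Test whether washing changes the gap. Recovery to washed control levels suggests occupancy, while falling controls suggest damage. A persistent gap needs permeabilized staining and mRNA analysis.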